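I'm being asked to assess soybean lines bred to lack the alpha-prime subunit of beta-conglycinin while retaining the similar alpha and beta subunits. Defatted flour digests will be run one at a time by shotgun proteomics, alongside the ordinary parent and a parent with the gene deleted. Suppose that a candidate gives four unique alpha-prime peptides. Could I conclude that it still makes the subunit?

I would be inferring an entire protein from a handful of pieces, with abundant relatives in the sample and true positives on the same instrument. Under those conditions a few pieces can be recorded where the whole doesn't exist, possibly by lingering between measurements or by being mistaken for one another.

Here the ordinary parent could supply carryover, and the alpha subunit could supply misassigned spectra. I might reject a good breeding line. The evidence for such background comes from another protein family, so in soybean it is a suspicion, which the deletion parent lets me test.

Four peptides alone would not establish presence. I'll map the peptides exclusive to alpha-prime onto the mature subunit, take the residues seen in any run as my denominator, and plot each line's coverage against its mean exclusive-peptide count. A candidate with sparse traces, grouping with the deletion parent, probably lacks the subunit. One with strong signal throughout has it. Four strong peptides confined to one stretch could mean a truncation, which I'd leave unresolved.

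Should the screen move to mixed tandem mass tag batches, I'll abandon coverage and compare intensities with the deletion parent in each batch. In either format, I'll have representative calls checked by DNA sequencing before any line is dropped.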